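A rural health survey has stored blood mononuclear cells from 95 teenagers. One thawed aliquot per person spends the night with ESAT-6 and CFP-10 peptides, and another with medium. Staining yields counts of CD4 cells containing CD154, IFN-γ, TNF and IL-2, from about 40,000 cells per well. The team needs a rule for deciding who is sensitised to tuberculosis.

Call responders on cells making any of the three cytokines, requiring at least threefold background and a false discovery rate of at most 0.01 (one-sided Fisher's test, Benjamini–Hochberg correction).

With background fraction b and N cells, each well contributes variance near b/N, so subtraction leaves 95% error of ±1.96√(2b/N). A CD154 background of 0.8% gives ±0.12 percentage points, enough to mimic responses. Cytokines shrink b, testing handles chance, and the fold rule guards against modest non-specific activation.

Findings on CD154 are limited and mixed, so verify with local IGRA-negative and IGRA-positive donors.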